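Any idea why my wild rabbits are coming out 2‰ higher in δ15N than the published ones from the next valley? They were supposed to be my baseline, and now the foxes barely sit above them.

Most likely the valleys really differ. Soil, moisture, salinity and livestock can easily shift plant δ15N by 2‰ over short distances, so I'd trust your local rabbits over the published ones. I'd check in this order:

1. Look at where and when your rabbits lived. Animals from manured fields or dry ground can run high, and foxes hunt far beyond one warren. Another local herbivore, or plants from both valleys, will show whether the whole baseline is raised.
2. Make sure you are comparing like with like. Tissue, lipid extraction and unweaned young can all shift values. Compare adults and the same tissue, and if it's collagen, check that C:N is 2.9 to 3.6.
3. Rule out a laboratory offset. Check your standards and rerun five rabbits alongside five foxes. A shared offset wouldn't shrink the gap between them, but a batch difference could.

The foxes are a separate question, because the published rabbits have no bearing on that gap. Foxes living mainly on your rabbits should sit about 3 to 4‰ above them, so yours probably ate a good deal of something lower, such as rodents, fruit or prey from elsewhere. See whether δ13C also separates them, then add five to ten individuals of each likely prey species and use that broader baseline.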